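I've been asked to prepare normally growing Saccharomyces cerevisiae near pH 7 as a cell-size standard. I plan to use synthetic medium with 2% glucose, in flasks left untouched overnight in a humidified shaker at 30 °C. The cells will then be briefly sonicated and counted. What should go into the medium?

Clumping is the obvious worry in sizing, but sonication covers that. My concern is that steady conditions must come from the recipe alone, which invites a heavy dose of some background component, and with it magnified side effects. Plant microscopists meet this when salty washes dim certain antibody stains, probably by weakening binding.

For me that component would be buffer, and my standard could consist of cells that have barely resumed dividing. At neutral pH, just 35 mM or so of citrate-phosphate brings a long, unexplained lag.

So I'll balance the nitrogen first. Ammonium lowers pH, and urea alone raises it and can slow growth badly, but 2.5 g/L each of ammonium sulfate and urea gives normal growth with much less drift. I'll add only 16.5 mM Na₂HPO₄ and 1.8 mM citric acid, filter-sterilize, and check the pH at harvest.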